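A cloudy well of bacteria can sit almost unchanged for an hour with a weakened wall-digesting enzyme, then clear rapidly, possibly because damage must build up first. Anyone using the short run that suits the normal enzyme records no activity. Any slow process can be mistaken for an absent one in this way, which bears on a question for our DSC users.

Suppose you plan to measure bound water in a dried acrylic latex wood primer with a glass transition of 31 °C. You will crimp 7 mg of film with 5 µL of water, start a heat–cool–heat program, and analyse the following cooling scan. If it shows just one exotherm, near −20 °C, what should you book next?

Here the instrument program decides how long the sample gets to respond, and a sluggish sample will read as a blank. Like the cloudy well, your film would probably be unfinished, with water still working inward. You would miss its freezing bound water and understate total bound water by roughly 15–50%.

Book a slot a week ahead, because brief cycling does not replace soaking. Immerse weighed dry pieces in excess deionized water for seven days, then seal them in hermetic pans. Repeat your program between −60 and 60 °C at 5 °C/min, looking between −40 and −50 °C on the final cooling. If nothing appears there, extend the soak before reporting none.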